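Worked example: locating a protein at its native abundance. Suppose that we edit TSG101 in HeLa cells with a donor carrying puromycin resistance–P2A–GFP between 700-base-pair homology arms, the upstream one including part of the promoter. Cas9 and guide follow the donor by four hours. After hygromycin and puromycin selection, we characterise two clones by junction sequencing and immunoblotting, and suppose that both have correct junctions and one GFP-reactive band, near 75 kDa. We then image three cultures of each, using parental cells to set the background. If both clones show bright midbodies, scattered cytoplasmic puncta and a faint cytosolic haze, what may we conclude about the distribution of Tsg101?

We may conclude that Tsg101, expressed from its own locus in HeLa cells, is concentrated at midbodies and in cytoplasmic puncta, with a weaker, diffuse pool in the cytosol.

The microscope detects GFP, so we must ask whether that GFP is attached to Tsg101. The donor carries part of the promoter, and a copy integrated elsewhere might be expressed. Proteolysis could also release GFP from the fusion. Either would matter most for the haze, because free GFP spreads through the cell.

The immunoblot answers this. Tsg101 is roughly 45 kDa and GFP is 27 kDa, so the band near 75 kDa fits the intact fusion. Free GFP would run near 27 kDa, and an unseparated resistance protein–GFP product near 50 kDa. Enough of either to account for an appreciable share of the fluorescence should give a visible band, and neither clone has one. Correct junctions confirm that the tag is in the intended gene, and two independent clones are unlikely to share a stray insertion that mimics the same pattern. Since the parental cells set the background, the haze is also more than autofluorescence.

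The pattern makes biological sense. As a subunit of ESCRT-I, Tsg101 is recruited from the cytosol to the midbody for abscission and to endosomes for cargo sorting. The puncta are therefore probably endosomes, although naming the compartment would take a co-stain. All three signals can be assigned to tagged Tsg101.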